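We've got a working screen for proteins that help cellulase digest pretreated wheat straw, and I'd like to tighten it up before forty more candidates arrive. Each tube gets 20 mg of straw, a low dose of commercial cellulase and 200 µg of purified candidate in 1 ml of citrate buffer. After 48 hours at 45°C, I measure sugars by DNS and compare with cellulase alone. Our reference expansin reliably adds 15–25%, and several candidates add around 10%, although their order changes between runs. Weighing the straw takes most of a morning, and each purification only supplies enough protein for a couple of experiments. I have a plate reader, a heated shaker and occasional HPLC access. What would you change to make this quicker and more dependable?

I'd move to small reactions dispensed from a straw slurry and score candidates against BSA. At 10 mg per gram of straw, even inert protein can boost digestion by blocking lignin, so your 10% hits may be nonspecific.

1. Mill one batch of straw to below 0.5 mm, wash out soluble sugars and dispense from a continuously stirred slurry with wide-bore tips. Dry and weigh a few aliquots, aiming for under 5% variation.
2. Use 200 µl reactions with 4 mg straw and 40 µg candidate, giving five times as many tests. Seal deep-well plates tightly, shake well and include 0.02% azide. Confirm that your reference expansin still works at this scale.
3. Run randomised quadruplicates, with cellulase alone, equal-mass BSA and reference expansin on every plate. Match storage buffers, and include each candidate without cellulase to catch background sugar or hydrolytic activity.
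4. Include cellulase at 0.5, 1.5 and 2 times your dose to check that the assay responds, and add excess β-glucosidase to prevent cellobiose inhibition.
5. Read at 24 and 48 hours using glucose oxidase/peroxidase, which is more specific than DNS and needs no boiling.

Advance candidates that beat BSA on two separate days, treating close scores as ties. Confirm the best five or so with fresh protein at three doses, using HPLC to capture xylose too.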